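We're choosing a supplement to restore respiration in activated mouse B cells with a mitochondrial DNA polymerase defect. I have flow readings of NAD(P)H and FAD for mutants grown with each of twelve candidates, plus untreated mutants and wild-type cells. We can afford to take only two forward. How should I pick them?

Most people would pick the highest FAD/(NAD(P)H+FAD), but that could reward failure. Unlike acutely inhibited cells, chronic mutants can score high because their NAD(P)H stays near resting levels.

Rerun the candidates beside resting and activated cells of both genotypes, after 45–60 minutes with and without glucose. Read each before oligomycin (titrated around 10 µM) and again at plateau. Favor supplements that restore the oligomycin-induced NAD(P)H rise, even if the baseline ratio falls. The reversal is inconsistent between labs, so check your untreated mutants and confirm both finalists by oxygen consumption.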